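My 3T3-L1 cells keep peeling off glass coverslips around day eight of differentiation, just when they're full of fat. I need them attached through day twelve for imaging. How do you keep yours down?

I'd move them to imaging dishes or plates with a tissue-culture-treated polymer bottom, such as ibiTreat. Mature 3T3-L1 cells hold much better on these than on glass, and you can image at high magnification without lifting a coverslip. Check that your immersion oil is compatible. Peeling around day eight is common because the cells round up and become buoyant while the crowded sheet pulls on its edges.

If you need glass, acid-wash it in 1 M HCl, rinse thoroughly and sterilize. Coat with collagen I at about 50 µg/mL for an hour, or fibronectin at 10 µg/mL. For a stronger hold, coat with 0.1 to 0.2% gelatin, crosslink with 0.5% glutaraldehyde for 15 minutes, quench with glycine and wash extensively. This adds some autofluorescence, so check a blank.

Feeding matters as much as coating. From day four, change half to two thirds of the medium every two days, using warm medium run slowly down the wall. Use a hand pipette instead of vacuum, and never let the surface drain. If the medium yellows between feeds, increase the volume. You can also drop insulin once droplets are well established, if the experiment allows, to slow further enlargement.

If they still come off as a sheet, differentiate on ordinary plastic and replate onto coated glass around day five or six. Detach gently with trypsin or Accutase, spin at about 100 to 150 g, and seed at 50 to 70% coverage. Separate cells cannot peel together and are easier to image, though you may lose the fattest ones, which float. I'd run this alongside your next batch as insurance.

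On day twelve, add an equal volume of warm 8% paraformaldehyde directly to the medium for ten minutes, then replace it with 4% for another ten. That fixes the cells before any washing can dislodge them. Stain in the well, and use a spacer if you mount so the droplets aren't crushed.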